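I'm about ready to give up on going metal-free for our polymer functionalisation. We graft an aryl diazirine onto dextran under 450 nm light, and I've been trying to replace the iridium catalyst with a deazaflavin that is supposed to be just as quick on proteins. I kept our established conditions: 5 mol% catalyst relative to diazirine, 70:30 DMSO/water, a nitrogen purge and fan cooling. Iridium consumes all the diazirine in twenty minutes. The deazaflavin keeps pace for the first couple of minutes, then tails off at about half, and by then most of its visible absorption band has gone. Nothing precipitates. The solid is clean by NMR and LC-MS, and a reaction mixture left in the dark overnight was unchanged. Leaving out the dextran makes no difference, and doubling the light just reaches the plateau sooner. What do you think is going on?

Your deazaflavin is being destroyed in the light, and I'd change the solvent before giving up. The initial rate shows it can do the job, but protein labelling is done in buffer, usually in air, and needs few turnovers. You're getting about ten before it dies. I'd consider these causes, in order:

1. The excited catalyst is reacting with DMSO. Illuminated deazaflavin converts DMSO to dimethyl sulfone and decomposes faster as a result, so a solvent that suits iridium can understate its activity. Use water or PBS with only enough acetonitrile to dissolve the diazirine, starting around 20% and checking that the dextran stays dissolved. About 2% DMSO from stocks should be fine.

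2. The purge is leaving it stuck in a reduced form. Oxygen may return it to the cycle, but also quenches the triplet and forms singlet oxygen that can degrade it, so keep the nitrogen unless air helps in the test below.

3. The carbene or another diazirine product is attacking it. More concentrated dextran and a more aqueous solvent should compete for the carbene, but you may need extra catalyst.

To tell these apart, irradiate the catalyst without diazirine or dextran in your current solvent and in water/acetonitrile, each under nitrogen and air. Take UV-vis spectra at 0, 2, 5 and 20 minutes. Bleaching mainly in DMSO implicates the solvent, especially if a dimethyl sulfone singlet grows near 3.1 ppm in the ¹H NMR. Protection by air, or slow recovery after aeration, suggests reduction. If all four survive, add diazirine and look for catalyst adducts by LC-MS.

Also add another 5 mol% to a stalled reaction. A restart confirms that catalyst loss is the limit and gives you a fallback of three or four portions, added a few minutes apart. If that is too expensive, direct photolysis at 365 nm is also metal-free, provided the rest of your molecule tolerates it.

Judge the new conditions by grafting on the dialysed polymer, because water also traps the carbene and full conversion could hide a lower yield. Keep the dextran as concentrated as you can stir.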